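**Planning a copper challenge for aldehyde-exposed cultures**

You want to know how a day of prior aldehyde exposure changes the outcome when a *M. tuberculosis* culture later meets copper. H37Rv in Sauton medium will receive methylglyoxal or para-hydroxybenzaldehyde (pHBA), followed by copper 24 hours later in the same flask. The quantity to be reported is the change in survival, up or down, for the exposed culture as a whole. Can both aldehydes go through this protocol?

Yes, they can. A common schedule causes trouble when the question is whether an aldehyde is capable of increasing copper killing. Methylglyoxal does that when added with copper, and pHBA does it with a 24-hour lead. Laboratory experience is that methylglyoxal protects when given early, so a screen using only pretreatment could miss it as a sensitizer.

Your question is about prior exposure, which makes pretreatment the very thing being measured. Extra survivors would be a valid answer. Because you are reporting on the whole culture, they would count whether the protection lay in the bacteria or in the liquid around them.

1. Choose aldehyde doses that are nontoxic alone. Use 1.2 mM for pHBA, and prepare the methylglyoxal dilution fresh.
2. Divide one culture into a methylglyoxal set, a pHBA set and a set without aldehyde. Match any solvent across the sets.
3. Add both aldehydes to their respective flasks in one session, and hold all three sets at 37°C for 24 hours.
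4. Add copper to the three sets together, without washing the cells or replacing the medium. Use several concentrations, because the amount needed for partial killing varies between runs.
5. Leave a flask in each set free of copper. These provide the untreated and aldehyde-only controls.
6. Incubate for 10 days at 37°C, then plate serial dilutions and count the colonies once they have grown.
7. Confirm that the aldehydes alone did not reduce viability and that copper alone left countable survivors.
8. At each copper concentration, divide the viable count of the pretreated culture by that of the copper-only culture. A ratio above one indicates protection, and a ratio below one indicates sensitization.
9. Repeat with independently grown cultures.

Keep the shared pretreatment, and report each ratio as the effect of 24 hours of prior exposure on the culture's survival in copper.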